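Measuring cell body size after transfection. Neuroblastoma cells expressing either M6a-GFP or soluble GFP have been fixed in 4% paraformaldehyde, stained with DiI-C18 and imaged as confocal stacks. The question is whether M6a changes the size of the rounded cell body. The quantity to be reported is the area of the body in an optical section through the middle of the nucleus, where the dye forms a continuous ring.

Trace the DiI ring in both groups, calculate the enclosed area, and compare the groups across independent transfections.

A shared DiI stain can mislead when the objects measured are the very thin tubules that M6a induces. The dye may fill these poorly, and fixation may remove some, so their number and length can be underestimated. Here, however, the measurement is the cell body at the level of the nucleus, and its boundary is fully visible. A missed tubule tip does not alter that area. The existing images are suitable, and no other label is needed.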